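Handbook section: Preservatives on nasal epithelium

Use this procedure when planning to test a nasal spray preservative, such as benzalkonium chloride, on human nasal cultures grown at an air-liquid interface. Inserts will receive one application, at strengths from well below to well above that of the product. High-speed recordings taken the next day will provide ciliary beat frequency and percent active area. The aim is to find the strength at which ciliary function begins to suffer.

The stronger applications might kill cells. Surfactant-treated bronchial MucilAir can give high frequency or active area when mostly dead, and although this is not established for nasal cultures, it calls for health assays here too.

1. Collect medium for lactate dehydrogenase (LDH), then record the cilia. LDH reveals membrane damage that a movie can miss.
2. Wash those same inserts, measure transepithelial resistance, run resazurin and fix for histology. This step matters most, because each recording needs its own survival measurement.
3. Express resazurin viability as a percentage of vehicle controls and judge the assays together, since resistance can drop in living tissue.
4. Plot frequency and area against viability before fitting anything. Retain low areas from viable inserts, because they show ciliary impairment.
5. Replay recordings from poorly surviving inserts that clear the area threshold, since clearing it shows only that something moved.
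6. If you see debris, drift or floating cells, exclude the readings. If you see attached cilia beating, report them as survivors in damaged tissue, and do not list that preservative strength as tolerated.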